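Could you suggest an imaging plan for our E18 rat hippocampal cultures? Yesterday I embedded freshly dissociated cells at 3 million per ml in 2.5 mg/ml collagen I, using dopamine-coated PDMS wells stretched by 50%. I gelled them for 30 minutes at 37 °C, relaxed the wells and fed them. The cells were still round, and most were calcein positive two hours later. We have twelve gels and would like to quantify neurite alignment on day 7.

Plan on recasting, because few of those neurons are likely to reach day 3. Relaxing that much stretch in set collagen can cause delayed death even in round cells, and a two-hour calcein stain misses it. Stress transmitted through the network is the probable cause, though this is unproven. Look for surface wrinkles and buckled fibrils, which also point to late release.

Keep your coating, collagen and cell density, but change the order. Load the ice-cold mixture, wait about five minutes at room temperature, and relax the well while the contents are partly liquid. Then give it 30 minutes at 37 °C before feeding. With this timing, even 50% stretch is compatible with survival, although 30–40% is enough. Use labelled collagen to find the earliest release that aligns your batch.

Include unstretched gels, and compare live/dead staining and a metabolic readout on day 3. If survival holds, trace neurites at several depths on day 7. Report mean cos(2θ), taking θ from the expected direction, which is perpendicular to the stretch.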